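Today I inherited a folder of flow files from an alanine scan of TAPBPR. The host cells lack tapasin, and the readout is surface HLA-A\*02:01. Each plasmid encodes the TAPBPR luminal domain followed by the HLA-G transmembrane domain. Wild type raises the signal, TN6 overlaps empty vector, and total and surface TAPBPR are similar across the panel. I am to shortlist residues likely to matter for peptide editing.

Could a mutant rescue here without engaging folded MHC-I? That happens when TAPBPR keeps its own transmembrane domain and tail, stays inside the cell and presumably chaperones nascent molecules, so that even TN6 looks active. These plasmids already carry the HLA-G anchor, however, and TN6 sits at baseline. I can read rescue as a proxy for editing and analyze the files as they are. I will calculate (mutant − vector)/(wild type − vector) from the fluorescence values, rank the alanine mutants, and shortlist the lowest for the usual confirmation with purified protein.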